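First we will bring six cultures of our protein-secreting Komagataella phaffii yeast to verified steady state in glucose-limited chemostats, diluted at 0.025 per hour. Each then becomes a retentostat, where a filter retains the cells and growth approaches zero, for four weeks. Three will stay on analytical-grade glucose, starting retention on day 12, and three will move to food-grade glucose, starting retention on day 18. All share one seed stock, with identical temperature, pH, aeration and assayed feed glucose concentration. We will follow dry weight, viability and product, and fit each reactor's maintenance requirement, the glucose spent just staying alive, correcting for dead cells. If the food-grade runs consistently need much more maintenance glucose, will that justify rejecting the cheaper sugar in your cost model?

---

Maintenance is inferred from the glucose consumed per unit of living biomass as growth approaches zero, so anything that misstates either quantity could mimic a sugar effect. Assaying the feed removes differences in water content or glucose purity, and the viability correction handles retained dead cells. Neither is a likely source of a large false difference.

Impurities could act over the four weeks. Soluble ones leave through the filter, while those that bind cells may accumulate. If they raise energy demand, however, that is a real cost of the cheaper sugar under retention and belongs in the comparison.

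The starting populations are less certain to be equivalent. Steady state shows that biomass and gas exchange are stable, but the cells can still be changing. At 0.025 per hour, doubling takes about 28 hours, so retention begins after roughly ten generations in one group and sixteen in the other. Six extra days would enrich a variant with a 10 percent growth advantage only about 1.4-fold, making takeover by a rare, mildly fitter mutant unlikely. A variant growing twice as fast under severe glucose limitation would gain about 37-fold, which could matter if the shared stock already carried it.

Adaptation also need not wait for mutation. Slow, glucose-limited growth can progressively switch K. phaffii toward a persistent elongated, adhesive form, and this yeast adjusts its maintenance demand with its physiological state. Retention would then preserve whichever population was present when the filter was engaged. The size and direction of any resulting shift are uncertain, but all three food-grade reactors would share it, so consistency between them could not separate culture age from sugar grade.

As scheduled, higher maintenance would not by itself justify rejecting food-grade glucose. The risk of an age effect is moderate, and removing it costs only six days in three reactors. Start retention on day 18 in all six. A large, consistent penalty could then enter the cost model alongside product yield and sugar price.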